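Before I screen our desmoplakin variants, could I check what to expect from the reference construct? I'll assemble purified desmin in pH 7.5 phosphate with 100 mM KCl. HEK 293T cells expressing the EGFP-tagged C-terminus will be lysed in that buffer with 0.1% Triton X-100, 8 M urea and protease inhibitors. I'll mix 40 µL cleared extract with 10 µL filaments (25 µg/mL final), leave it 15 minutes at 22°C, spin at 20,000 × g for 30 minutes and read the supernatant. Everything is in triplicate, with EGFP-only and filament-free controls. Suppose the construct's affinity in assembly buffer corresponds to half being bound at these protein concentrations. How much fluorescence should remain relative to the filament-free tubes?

Your readout depends on desmin remaining pelletable after the extract goes in, so it helps to work out the final mixture. Adding 40 µL of extract to 10 µL of filaments gives 0.08% Triton X-100 and 6.4 M urea.

The detergent-containing extract could conceivably solubilise some desmin, but intermediate filaments withstand much higher Triton concentrations and are routinely recovered in the detergent-insoluble fraction. With protease inhibitors and a short incubation, that should matter little.

The urea is far more serious. At 6.4 M it is in the range used to dissolve desmin before assembly, and phosphate with 100 mM KCl will not protect the filaments. They should come apart during the incubation and spin, leaving subunits that cannot sediment at 20,000 × g. The desmoplakin C-terminus will probably unfold substantially too, so its affinity in assembly buffer no longer applies. Mature EGFP, however, is quite resistant to urea at room temperature and this pH. The tubes should still fluoresce, and both controls will look normal.

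Expect roughly 100% of the filament-free fluorescence to remain, rather than the 50% implied by the affinity. The reference and every variant would look like non-binders. Lyse the cells in the same buffer without urea, and clear the extract at least as hard as you spin the assay. If urea is essential for extraction, dialyse it out and clear again before adding filaments, bearing in mind that the construct may not refold fully. Check on a gel that desmin is in the pellet. With intact filaments and folded construct, about 50% should remain.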